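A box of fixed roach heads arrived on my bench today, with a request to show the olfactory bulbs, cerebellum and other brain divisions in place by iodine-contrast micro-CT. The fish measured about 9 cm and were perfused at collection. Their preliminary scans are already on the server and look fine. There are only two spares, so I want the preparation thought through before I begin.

Most people would immerse the heads with the eyes untouched, perhaps cutting a window in the skull to help the stain along. The window is unnecessary at this size, as iodine arrives within days through skin, natural openings and the severed neck. The untouched eyes are the real risk. Stained lenses filter out the softer X-rays, and adjacent brain can consequently appear less dense than it is, however good the preliminary images were.

My only dissection will be to free both lenses beforehand. I will keep things moist, enter each eye through a tiny cut at the limbus, clip the supporting ligament and muscle, and raise the lens while the cup rests where it is.

I will then try four days in 50 mL of aqueous iodine (1% w/v) and potassium iodide (2% w/v), stirred at room temperature and exchanged each morning. One spare will be scanned daily to settle the duration. The other will keep its lenses, because the case for removal is still tentative and I can compare the two.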